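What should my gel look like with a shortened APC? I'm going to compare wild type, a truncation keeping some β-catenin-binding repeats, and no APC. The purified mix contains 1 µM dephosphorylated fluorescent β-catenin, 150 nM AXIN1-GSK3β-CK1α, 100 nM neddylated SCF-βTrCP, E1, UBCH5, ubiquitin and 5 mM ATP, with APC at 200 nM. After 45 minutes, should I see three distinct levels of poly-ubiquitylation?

Best answer: You're testing a helper while generously supplying the machinery it helps. When that machinery can deliver much of the maximum signal alone, differences in the help hardly register. Virologists meet this when they give reporter cells extra replication proteins to brighten a signal. A real inhibition can disappear, probably because there is no longer competition for those proteins.

Here the generous supply is AXIN1 with its fully active kinases. If it converts half the β-catenin without APC, even perfect APC can only double the result. So expect three rather similar lanes, with a modest gain for wild type. In this particular assay, partly active truncations tend to blend in with the no-APC lane, so you could wrongly write yours off.

To separate them, put about 5 µM of the GSK3 inhibitor CHIR-99021 in all three tubes before adding ATP, and stop at 30 minutes. That may sound like a negative control, but against 5 mM ATP the inhibition is partial, and strongest without APC. Check the dose in a pilot, then measure the poly-ubiquitylated fraction in the β-catenin channel. Expect about sixfold stimulation by wild type, with your truncation probably in between.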